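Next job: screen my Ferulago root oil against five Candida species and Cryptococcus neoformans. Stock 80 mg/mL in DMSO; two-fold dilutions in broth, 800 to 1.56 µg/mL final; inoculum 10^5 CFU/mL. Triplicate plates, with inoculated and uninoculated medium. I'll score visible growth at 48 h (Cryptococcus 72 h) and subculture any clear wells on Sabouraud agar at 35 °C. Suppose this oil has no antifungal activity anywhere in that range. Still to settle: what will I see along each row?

The series from 800 to 1.56 µg/mL takes ten wells. With an inactive oil, the only other addition that could suppress growth is the DMSO, and I haven't listed a solvent control. The top well is a 100-fold dilution of the stock, so it holds about 1% DMSO, halving at each step to about 0.002%. These yeasts generally need several percent before growth is substantially inhibited, and 1% is routine in susceptibility testing. The solvent won't clear even the first well.

An inoculum of 10^5 CFU/mL starts out essentially clear to the eye, but needs only about seven doublings to reach 10^7 per mL. Candida will manage that comfortably within 48 h, and the 72 h reading allows for the slower growth of Cryptococcus. The oil may add a faint haze at the highest concentrations, but full yeast growth will be obvious over it.

Each strain should be read against its own inoculated control, since some species settle into a compact button while others give a more diffuse layer or cloudiness.

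Along each row, I will see growth in all ten wells, about as heavy at 800 µg/mL as at 1.56 µg/mL and matching the inoculated control. This will hold for all five Candida species at 48 h and for Cryptococcus at 72 h, on all three plates. Only the uninoculated medium will stay clear. There will be no clear test wells to subculture on Sabouraud agar, so I will record the MIC as greater than 800 µg/mL for all six organisms, with no fungicidal endpoint reached.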